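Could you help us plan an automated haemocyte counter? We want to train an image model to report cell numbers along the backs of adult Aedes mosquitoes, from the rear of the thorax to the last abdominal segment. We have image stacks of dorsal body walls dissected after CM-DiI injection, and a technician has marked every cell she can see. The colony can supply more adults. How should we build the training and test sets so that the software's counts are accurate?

Most people would begin by splitting the annotated stacks by animal and training until the software matched the technician. Near the thorax, that would teach it to undercount. Flight muscle torn during preparation acquires CM-DiI, and the resulting fluorescence covers haemocytes in the thorax and first abdominal segment. Your technician cannot mark hidden cells, so the model could agree with her perfectly and still be wrong.

I would rebuild the reference images for that region from unopened mosquitoes.

1. Label new adults by injecting around 75 µM CM-DiI with 0.75 mM Hoechst 33342 in PBS. Keep the needle hole small and away from the area you will image.
2. Allow 20 minutes of live incubation at 27°C, followed by cold anaesthesia.
3. Position each whole animal back up on a slide and restrain it with the wings out of the way. Leave the thorax free of pressure.
4. Immediately collect stacks through the dorsal cuticle. Annotate cells within consistent landmarks, consulting the Hoechst channel wherever nuclei are discernible.
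5. Only after imaging, dissect a subset and annotate the same region again. Take each dissected total away from its intact total, and inspect the muscle for new staining. This estimates the loss in your hands, for which I can give you no ready multiplier.
6. Divide the intact images into training and test sets by animal, and use the same mounting when the counter goes into service.

I would not try to rescue the anterior dissections by clearing away muscle, which tears more of it, or count on fixation and washes. Your stacks from further down the abdomen remain useful for dissected material.

Finally, describe the output as visible haemocytes. Cells lying deep or behind dark cuticle may still be missed, so check visibility before comparing groups that differ in colour or autofluorescence.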